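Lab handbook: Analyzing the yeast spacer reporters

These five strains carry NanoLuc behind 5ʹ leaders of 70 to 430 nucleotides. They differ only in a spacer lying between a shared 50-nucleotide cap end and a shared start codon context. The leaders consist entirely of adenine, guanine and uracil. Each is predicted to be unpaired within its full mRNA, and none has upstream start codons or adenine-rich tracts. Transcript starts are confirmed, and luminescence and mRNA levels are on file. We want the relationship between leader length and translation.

The usual analysis reads protein per mRNA directly against length, which misleads when added sequence brings added repression. That happens when designing against base pairing enriches short cytosine-rich motifs, whose number then grows with the leader. These leaders contain no cytosine, so they cannot carry those motifs, and their cap ends already match. Use the usual analysis on the existing strains.

1. Subtract the luminescence of a strain without the reporter, because background inflates weak signals most.
2. Divide luminescence per cell by the reporter mRNA level in the same culture, so that transcript abundance is not counted as translation.
3. Express each value relative to the 70-nucleotide leader measured that day, which puts separate runs on one scale.
4. Plot these ratios against length, showing independent cultures so that the trend can be judged against the scatter.
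5. Report the trend as the effect of length for this reporter and growth condition. A shallow decline suggests that scanning is not rate limiting, but does not reveal how the ribosome moves.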